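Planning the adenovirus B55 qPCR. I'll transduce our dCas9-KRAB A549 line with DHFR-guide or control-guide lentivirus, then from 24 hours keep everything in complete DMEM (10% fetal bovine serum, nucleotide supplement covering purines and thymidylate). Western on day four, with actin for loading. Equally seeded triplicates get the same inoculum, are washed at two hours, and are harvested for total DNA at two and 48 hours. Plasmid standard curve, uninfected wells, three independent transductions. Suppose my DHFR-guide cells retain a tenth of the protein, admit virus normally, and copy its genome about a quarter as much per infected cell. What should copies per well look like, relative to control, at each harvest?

Copies per well reflect both the number of infected cells and the genomes in each. At two hours, replication has not begun, so the washed wells report bound and internalised inoculum. By 48 hours, newly made genomes should greatly outnumber that input.

One concern is that DHFR silencing could kill cells and lower the total simply by leaving fewer hosts. To produce a fourfold drop alone, it would have to remove about three quarters of the infected cells after equal seeding. Here, purines and thymidylate are supplied from 24 hours, before much of the existing enzyme is likely to have gone. DMEM also provides glycine and methionine, and a tenth of the DHFR remains. Loss on that scale is therefore unlikely, and modestly slower growth would matter little because infected cells largely stop dividing.

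The same supplement bears on interpretation, since it should also relieve a simple shortage of nucleotides for the virus. A defect caused solely by that shortage could shrink or vanish in this medium. However, the fourfold reduction per infected cell is the stated assumption under these conditions, so this affects its explanation without changing the arithmetic.

Secondary infection could widen the gap if control wells released more progeny early. Adenovirus remains largely cell-associated through its first cycle, so a second round should contribute relatively little DNA by 48 hours.

The DHFR-guide wells should therefore contain about the same number of copies as control at two hours, and about 25% of control at 48 hours, equivalent to roughly two cycles later in an efficient qPCR. Both should rise well above their two-hour values, with the knockdown showing about a quarter of the control's fold increase, while uninfected wells remain at background.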